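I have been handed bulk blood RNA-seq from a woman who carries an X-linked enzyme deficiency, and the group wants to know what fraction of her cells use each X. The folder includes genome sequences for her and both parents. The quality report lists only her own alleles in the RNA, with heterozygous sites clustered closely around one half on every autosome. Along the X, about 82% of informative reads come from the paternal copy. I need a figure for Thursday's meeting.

What could stop me from turning reads into cells here? The case I know of is a library that is imbalanced beyond the X, as happens in some public datasets, perhaps through pooling, contamination or chimerism. With only RNA-derived X variants to look at, I could mistake that for skew, and I would need to fit two autosomes of similar size first.

But this library's autosomes already sit at one half, and its alleles match her genome. There is no general imbalance to explain the X, so the ordinary phased calculation is appropriate.

I will take her heterozygous sites from the DNA, assign them to parents and use counts corrected for mapping bias. I will leave out XIST and the pseudoautosomal and escape genes, and keep one well-covered SNP per gene. For each, I will divide paternal reads by total reads, then take the median and bootstrap over genes for an interval.

If the value holds, I will report that roughly four fifths of the sampled blood cells use the paternal X. Other tissues may differ.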